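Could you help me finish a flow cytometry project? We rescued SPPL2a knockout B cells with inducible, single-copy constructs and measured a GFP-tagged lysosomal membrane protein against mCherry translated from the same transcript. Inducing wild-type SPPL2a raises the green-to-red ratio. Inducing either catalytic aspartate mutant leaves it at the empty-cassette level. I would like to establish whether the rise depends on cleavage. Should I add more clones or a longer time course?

Your best investment is a different mutant. The aspartates may help SPPL2a grip and protect the tagged protein without cutting it, in which case every additional aspartate clone would repeat the same ambiguity.

First, build lines with PAL-motif substitutions, which preserve both aspartates. Select one with normal expression and lysosomal localization that cannot process the CD74 N-terminal fragment, a known substrate. Check that processing in your other lines too.

Next, take median green-to-red ratios from independent inductions and compute R = (mutant − empty cassette)/(wild type − empty cassette), with its uncertainty.

Finally, because these ratios say nothing about binding, pull down GFP from each line and divide the recovered protease by the recovered target.

An inactive line with R near one shows that cleavage is dispensable. If the aspartate mutants also bind poorly, favor protective binding. Favor proteolysis if every inactive line loses the rise while keeping the interaction, and withhold judgment if they all lose both. This separation of functions rests on one overexpressed pair, and a PAL change could disrupt binding in yours.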